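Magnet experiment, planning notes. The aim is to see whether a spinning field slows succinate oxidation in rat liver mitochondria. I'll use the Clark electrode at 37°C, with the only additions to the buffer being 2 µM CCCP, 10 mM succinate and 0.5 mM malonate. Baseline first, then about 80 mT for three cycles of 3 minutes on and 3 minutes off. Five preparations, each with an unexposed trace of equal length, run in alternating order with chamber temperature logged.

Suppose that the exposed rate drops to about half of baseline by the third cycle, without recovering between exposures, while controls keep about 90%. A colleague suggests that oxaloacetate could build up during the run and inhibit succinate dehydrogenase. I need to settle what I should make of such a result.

The Clark electrode follows dissolved oxygen, and the slope of the trace gives the respiration rate. CCCP removes the proton gradient, so ATP demand no longer controls that rate. Malonate competes with succinate at succinate dehydrogenase, slowing the run and making that enzyme largely rate-limiting. Succinate becomes fumarate and then malate, and without rotenone, NADH is reoxidised and some malate can go on to oxaloacetate. This is a potent inhibitor of succinate dehydrogenase, and I have added no glutamate to remove it. My colleague's suggestion is therefore chemically reasonable, and it could produce a gradual decline that does not reverse.

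To account for my result, though, ordinary oxaloacetate accumulation would have to halve the rate over about 18 minutes whether or not the magnet was running. The unexposed traces use the same preparations, additions and duration, and they lose only about 10%. That figure already includes oxaloacetate build-up, deterioration in the chamber and any effect of falling oxygen. Alternating the order keeps time on ice from favouring either group, and the temperature log shows whether the chambers stayed matched. If exposure somehow caused extra oxaloacetate to accumulate, that would be a mechanism for the effect and would still be a consequence of exposure.

I would take the result as evidence that exposure slows uncoupled succinate oxidation under these conditions. The exposed rate ends at roughly 55% of the time-matched control (0.5 divided by 0.9), an inhibition of about 45%. It persists through the three-minute rests, when the field cannot be directly disturbing the reading. The traces do not identify which respiratory component is affected.

I will express each cycle's rate relative to its own baseline and compare exposed and control traces as five pairs, one per preparation. The oxaloacetate suggestion needs no change to the plan.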